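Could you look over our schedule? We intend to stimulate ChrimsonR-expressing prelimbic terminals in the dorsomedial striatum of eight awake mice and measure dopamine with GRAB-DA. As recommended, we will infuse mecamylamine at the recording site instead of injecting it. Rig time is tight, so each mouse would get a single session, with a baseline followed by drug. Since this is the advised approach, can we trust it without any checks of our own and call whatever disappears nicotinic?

What stands out is that every infusion on your schedule contains drug. You would have no way to separate its effect from fluid delivery, bleaching or a response that fades with repeated stimulation. Matching saline infusions are part of the method, so they need a slot.

Keep your choice of delivery. In this pathway, 10 mg/kg intraperitoneally leaves the optogenetic response essentially whole, even while visually evoked dopamine drops by more than half. The infusion protocol takes away about 60% of the optogenetic response, so injection probably overlooks a nicotinic contribution.

Here is the plan I would follow.

1. Stimulate, record and infuse through one optofluid cannula.
2. Collect 7.5 minutes of baseline with a stimulus every 30 seconds. Use one, three or ten pulses, each 10 ms, of 625 nm light at 5.5 mW, with trains at 20 Hz.
3. Run 2 µg/µL mecamylamine at 0.06 µL/min, and resume recording once it has flowed for about 10 minutes.
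4. Give every mouse an otherwise identical saline session on another day, balancing the order.
5. At each pulse number, divide the later response by its baseline and compare drug with saline within animals. Expect around 40% to survive the drug at all three.
6. Try a further session with a chemically unrelated nicotinic antagonist, such as DHβE. Concentrated mecamylamine could act off target, although that seems the less likely account, given that nicotinic blockade abolishes this response in slices.

A reduction beyond saline with both antagonists points to a nicotinic component, while a reduction with mecamylamine alone leaves specificity open. If the optogenetic response does not fall, test visually evoked dopamine under infusion. A drop there shows that the drug arrived, though the block may be partial.

Book saline sessions for all eight mice now, and put the second antagonist next in the queue.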